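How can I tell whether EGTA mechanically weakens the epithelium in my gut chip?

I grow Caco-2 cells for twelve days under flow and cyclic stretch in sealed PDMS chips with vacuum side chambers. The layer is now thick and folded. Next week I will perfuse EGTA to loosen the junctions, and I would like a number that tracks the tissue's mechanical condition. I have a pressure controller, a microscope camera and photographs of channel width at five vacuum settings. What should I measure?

Most people would first compare stretch at equal vacuum before and after EGTA. However, PDMS supplies nearly all the stiffness, so those photographs may look identical even after serious damage.

Measure how quickly the chip springs back. Soft tissue can add substantial damping, raising the recovery time constant by roughly half in mature gut chips.

1. Use your photographs to confirm that steady strain is linear in pressure.
2. Hold about 10% stretch until steady, vent abruptly, and film for at least five seconds at ten or more frames per second.
3. Convert width to strain. After any instantaneous jump, fit ε(t) = ε_rest + A·exp(−t/τ), where τ is the retardation time.
4. Repeat during EGTA exposure, alongside untreated chips.
5. Trypsinize for about an hour, confirm that the cells are gone, and remeasure with identical pneumatics.

Report τ against that cell-free baseline. Damage should move it toward the baseline while controls hold steady. Results are mixed between labs, so first check on a spare chip that stripping shifts τ by more than the scatter between releases.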